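Until enough time has passed, a slow process and a broken one give the same reading. Mouse marrow cultures, for instance, are usually harvested for immune cells called dendritic cells after a week. That suits one kind of progenitor, but another looks barren because its output peaks after the second week, probably owing to intermediate stages along the way.

Likewise, a TANGO2-family protein mixed with oxidised heme can take hours to develop the absorbance peak that reveals binding. It may prefer reduced heme, and a prompt scan can suggest that it binds nothing. In both cases, quicker examples set the clock.

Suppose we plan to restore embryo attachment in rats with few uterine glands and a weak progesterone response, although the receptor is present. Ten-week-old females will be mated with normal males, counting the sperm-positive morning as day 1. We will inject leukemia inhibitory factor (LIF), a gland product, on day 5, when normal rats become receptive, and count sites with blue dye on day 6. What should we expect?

The normal rat supplies the timetable here, as the fast progenitor does in culture. Progesterone must prepare the uterus before LIF can work, so we should suspect that these rats will be unready, show few sites and be declared beyond rescue. There is one difference from the heme assay: merely looking later may not help, because the injected protein is cleared. The dose itself must move.

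In one comparable mouse line, receptivity arrives about a day late, and LIF fails on the standard day 4 but restores attachment on day 5. The rat's lag needs measuring. Compare progesterone targets such as Ihh in mutants on days 5, 6 and 7 with receptive controls, and inject when they match best, alongside vehicle-treated mutants. Then examine decidualization, the lining's transformation around the embryo. If it is poor, suspend implantation by ovariectomy and daily progesterone, and reactivate with estradiol plus LIF to test whether longer priming repairs it.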